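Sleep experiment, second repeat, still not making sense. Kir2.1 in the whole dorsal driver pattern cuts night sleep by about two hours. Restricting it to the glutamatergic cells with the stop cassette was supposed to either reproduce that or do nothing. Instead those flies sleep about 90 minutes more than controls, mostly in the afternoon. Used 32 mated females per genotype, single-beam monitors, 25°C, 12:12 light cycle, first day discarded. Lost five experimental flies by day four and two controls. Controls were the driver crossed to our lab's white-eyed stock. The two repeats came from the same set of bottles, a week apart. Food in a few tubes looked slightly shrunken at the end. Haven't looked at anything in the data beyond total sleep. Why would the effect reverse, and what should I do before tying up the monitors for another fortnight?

I suspect the extra sleep is sickness or sluggishness, since single-beam monitors score any five minutes without a crossing as sleep. Five deaths against two proves little, but fly motor neurons are glutamatergic, so nerve cord expression could matter. Drying food could compound it.

Genetic background comes next, because your control lacks the Kir2.1, FLP and LexA chromosomes, and shared bottles make the repeats non-independent. A real wake-promoting subset is also possible, especially as afternoon and night sleep are regulated differently. However, the stop-cassette Kir2.1 is a different transgene and may silence cells outside the original pattern.

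Reanalyse first. Exclude dead flies entirely, then plot activity per waking minute, bout length and daily sleep profiles. Low waking activity, or sleep climbing each day, suggests impairment. Normal activity with a stable afternoon increase favours background or real sleep, although mated females lingering at the food also look asleep. Do a climbing test and stain brains and cords for the Kir2.1 tag, if it has one. Stain whole-driver flies alongside, looking for somata or projections found only in the intersection.

Then rerun from fresh crosses with background-matched parental and no-FLP controls, using fresh, well-sealed 5% sucrose, 2% agar tubes. Virgins or males avoid larvae churning the food, but include the whole-driver group for comparison. If the effect persists, confirm it by video and arousal testing. If the flies are impaired, restrict silencing to adults with tub-GAL80ts, or spare the cord with tsh-GAL80.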